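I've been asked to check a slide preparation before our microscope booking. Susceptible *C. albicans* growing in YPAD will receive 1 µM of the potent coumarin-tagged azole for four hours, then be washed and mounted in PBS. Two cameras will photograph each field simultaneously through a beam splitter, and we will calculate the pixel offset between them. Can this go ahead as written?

Four hours catches my eye, because a stain with drug activity can alter the cells it labels. With this azole, long exposure raises uptake, probably by damaging membranes. That would mislead me if I took brightness as normal accumulation, or the pattern as normal localisation.

But I'm measuring only where the same object falls on two detectors. Both cameras see the same cell at the same instant, so an injured cell is as good a landmark as a healthy one. All I need is visible staining, and the plan already loads in rich medium, where this probe works, unlike the PBS used for rhodamine 6G.

I'll run it unchanged, loading for four hours, washing, and calculating the offset from the paired images.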